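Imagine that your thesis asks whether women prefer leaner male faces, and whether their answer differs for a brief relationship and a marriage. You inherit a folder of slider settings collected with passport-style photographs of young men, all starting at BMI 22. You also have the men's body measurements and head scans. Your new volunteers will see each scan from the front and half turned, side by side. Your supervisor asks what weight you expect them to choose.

You will want to quote the average in the folder. After all, these are the same men. But that number belongs to photographs. With two-view 3D, expect settings roughly one and a half BMI units heavier, which can wipe out a preference for slimming. Recruiting other raters, or building the transform from other men, hardly moves it by comparison. So look first for data in your own format. Failing that, add about 1.4 to the photographic mean.

Now build your stimuli, treating fat and muscle separately because BMI lumps them together. Rank the men on each, controlling for age, height and the other component. Average about ten faces at either end to make prototypes. Take high minus low, multiply by the BMI change you want divided by the prototypes' BMI gap, and add that to the original shape. Make fifteen steps, from four units down to four up.

Here is the part that matters most. Have each woman adjust both photographs and scans in randomized blocks. Subtract her photograph mean from her scan mean, and average across women. You now have your own offset. If you need to disentangle viewpoint from rendering, include scans seen only from the front.

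Test each format against 22 before you combine them, or the photographs alone may persuade you that women generally like lean faces. Compare brief relationships with marriage inside each format, and test the interaction. A contrast can hold steady even when the absolute settings move.

What if the scans average about 22? Random responding would give you that too. Look at the individual trials, check that people can see the change, or move the range.

Remember that our starting offset comes from a few young white male faces in one laboratory. We do not know its cause, or which display is closer to life. For other faces or starting weights, measure it again.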